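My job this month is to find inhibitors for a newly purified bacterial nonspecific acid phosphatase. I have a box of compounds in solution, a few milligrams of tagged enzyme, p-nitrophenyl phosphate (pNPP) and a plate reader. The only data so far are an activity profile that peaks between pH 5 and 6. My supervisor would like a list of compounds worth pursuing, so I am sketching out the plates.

The natural first move is to run everything at the activity peak and keep whatever lowers the signal. But that tells me only what inhibits in acid. A compound could do nothing there, or even accelerate the enzyme, and still inhibit at pH 8. Each one needs a well on both sides before I reject it.

I will use 50 mM sodium acetate at pH 5.6 and Tris at pH 8, with no phosphate, and put 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100 in both. If our eventual experiments need another pH, that becomes a third plate.

First I need linear time courses, starting from 15 nM enzyme and 1 mM pNPP. The alkaline plate will probably be sluggish, and I must resist dropping it. It can have more enzyme or longer. Then every compound goes on every plate at 100 µM, plus 1 mM for soluble ones I suspect are weak.

Nitrophenol's colour varies with pH, so timed 60 µL aliquots go into 100 µL of 3 M NaOH before I read 405 nm. After subtracting enzyme-free wells, I will divide by that plate's vehicle rate. The ratios stay in separate columns, since a mean could hide opposing effects. Repeatable inhibition beyond control scatter in any column earns a place on the list, with its pH.

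Stimulators get titrated across pH, and prompt a check with untagged enzyme and size exclusion. For hits, I will vary substrate S and inhibitor I at the inhibitory pH and test v = Vmax·S/[Km(1 + I/Ki) + S] against alternatives. I also need Km at each pH, because it affects apparent potency, and a repeat in a different buffer.

Support for reversal comes down to one enzyme and ligand, so I won't assume it happens here. My own plates will show whether it does.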